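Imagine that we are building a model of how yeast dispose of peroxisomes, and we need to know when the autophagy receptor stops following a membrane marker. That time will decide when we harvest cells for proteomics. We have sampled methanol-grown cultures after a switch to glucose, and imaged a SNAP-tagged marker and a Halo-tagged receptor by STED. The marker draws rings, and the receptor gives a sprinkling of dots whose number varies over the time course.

Put Halo and STED on the membrane marker, and measure the receptor as a GFP fusion in confocal mode. Do that before you choose a harvest time.

Why give up resolution? Only some tags take up dye, and STED samples few molecules and photons per spot. Your dots show where the receptor generally lives, but their profile is largely chance. Observed r is roughly true r times √(q1 × q2), where each q is the real fraction of a channel's variance. If the marker is clean and only a quarter of the receptor's variance is real, you lose half the correlation. As receptor levels fall, r can fall without any change in position, and you harvest at the wrong time.

So, first, move Halo to the marker, because it generally labels more densely than SNAP, and stain with silicon rhodamine. Second, record receptor-GFP before or interleaved with STED, and check registration.

Third, pilot the time point with the least receptor. The case for GFP rests on observed signal quality rather than a measured bias, so check that your profiles reproduce. Keep a separate receptor-Halo strain to confirm location. Use dual STED for correlation only if both profiles are well labelled and reproducible, remembering that repeat frames expose photon noise but cannot expose missing labels.

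Fourth, trace each organelle in STED, sample both channels along that contour, and calculate Pearson's r. Plot its distribution beside receptor intensity, and compare it with circularly shifted profiles.

Fifth, compare mean receptor intensity on exposed membrane and at organelle contacts. One coefficient hides redistribution, and unresolved adjacent membranes can inflate it. Sixth, match methanol growth time and organelle size, because single peroxisomes become clusters.

Now choose your harvest from changes seen while the receptor is still well detected. You are measuring at about 250 nm resolution, and near-zero values from dim or smaller organelles do not establish independence.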